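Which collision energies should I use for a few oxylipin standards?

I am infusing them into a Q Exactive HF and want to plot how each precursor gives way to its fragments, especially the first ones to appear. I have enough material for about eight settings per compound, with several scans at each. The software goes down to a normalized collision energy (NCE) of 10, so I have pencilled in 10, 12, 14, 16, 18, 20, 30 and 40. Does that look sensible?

On the HF, lipid mediator spectra often barely change below about NCE 18, even though you can enter lower values. Your first five settings could therefore give you the same spectrum five times, leaving just three to describe everything else.

Acquire replicate scans at 10, 18 and 20 before committing. Extract ions within 5 ppm and divide each by the summed intensity of its scan. If 10 and 18 match within scatter and 20 differs, finish with 22, 24, 27, 32 and 40. If 10 and 18 differ, lower settings are worth adding. If all three match, search higher for where change begins and cluster your points just above that.

When you fit each ion, leave out the points below this edge, because smooth curves can handle the flat stretch poorly. A four-parameter model needs at least five distinct energies, with the entire plateau counting once. Quote predictions only above the edge.

The figure of 18 comes from one instrument and one compound family, and its cause is unsettled, so repeat the check for each standard.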